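Rounded cells litter the dish when muscle precursors are detached, mixed with DNA and a delivery polymer, and replated. Few fuse into fibres, possibly because detachment and concentrated polymer stress them. Transfected as an intact layer, they fare much better. More generally, a step chosen for convenience can take away the very behaviour that an experiment needs.

Consider a worked case from cell signalling.

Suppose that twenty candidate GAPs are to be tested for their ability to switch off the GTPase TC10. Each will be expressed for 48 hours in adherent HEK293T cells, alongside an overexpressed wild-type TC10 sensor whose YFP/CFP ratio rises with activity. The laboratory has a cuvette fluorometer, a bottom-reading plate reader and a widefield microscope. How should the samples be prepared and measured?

Choosing an instrument here also decides whether cells leave their surface, and uprooted cells can change state quickly. As the muscle experiment needs fusion, this one needs active TC10, and a cuvette harvest would sacrifice it, making true GAPs appear inert. Here, though, the vulnerable step is the readout, so altering transfection would not help.

Trypsinization by itself lowers this sensor from near its maximum to baseline, so read the cells where they grow. Seed coated plates, rinse gently at 48 hours, fix in 1% formaldehyde for 15 minutes, and wash with PBS. In the plate reader, excite at 433 nm and divide blank-subtracted emission at 527 nm by that at 475 nm. Include a known GAP and active and inactive mutant sensors, and confirm with live monolayers that fixation preserves their separation. Trypsinize only when seeking activators (GEFs), whose effects show best from baseline.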